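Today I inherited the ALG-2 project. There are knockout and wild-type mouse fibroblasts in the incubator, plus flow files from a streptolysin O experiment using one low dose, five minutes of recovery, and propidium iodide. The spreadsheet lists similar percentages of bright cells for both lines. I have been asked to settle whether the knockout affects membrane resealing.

Counting only bright cells could miss slightly leaky ones, which would sit below the valley. I'll overlay the files, looking for a dim peak nudged rightward or an intermediate group, and regate at the top edge of each live no-toxin peak.

Regating cannot reveal cells that have already caught up, though. I need a fresh run spanning 50–300 ng/ml, stopped on ice after one minute of repair and then stained. I'll compare where most wild-type cells still reseal but some fail. Other labs' findings are inconsistent, so I'll verify by microscopy.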